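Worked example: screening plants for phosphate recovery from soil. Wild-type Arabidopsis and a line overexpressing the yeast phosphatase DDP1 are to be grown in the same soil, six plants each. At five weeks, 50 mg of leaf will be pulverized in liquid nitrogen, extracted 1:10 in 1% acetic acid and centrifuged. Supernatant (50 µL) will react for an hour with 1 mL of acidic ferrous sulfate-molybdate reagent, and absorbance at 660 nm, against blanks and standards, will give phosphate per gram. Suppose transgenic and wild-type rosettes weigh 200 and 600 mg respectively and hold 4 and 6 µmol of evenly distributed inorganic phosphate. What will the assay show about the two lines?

The transgenic rosette contains 4 µmol in 0.2 g, or 20 µmol/g, and the wild type contains 6 µmol in 0.6 g, or 10 µmol/g. Tenfold extraction gives roughly 2 and 1 mM, so the reactions receive about 100 and 50 nmol, both within the usual range of this method.

Unlike the standards, leaf extracts contain organic phosphates that could hydrolyse during an hour in acid, and this need not cancel between genotypes. Erasing the difference, however, would take an extra 10 µmol/g in the wild type alone, far more than is likely at room temperature.

Plant size matters much more. An equal 50 mg sample is a quarter of a transgenic rosette but only a twelfth of a wild-type one. Concentration tracks the amount captured only when biomass is similar, and here the threefold difference in mass outweighs the twofold difference in concentration.

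The assay will therefore show about twice as much phosphate per gram in the DDP1 line, 20 against 10 µmol/g, although each transgenic rosette holds a third less, 4 against 6 µmol. Reading this as better recovery would reverse the ranking. Whole rosettes should be weighed and content reported per plant, with total phosphorus measured after digestion to include the organic pool.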